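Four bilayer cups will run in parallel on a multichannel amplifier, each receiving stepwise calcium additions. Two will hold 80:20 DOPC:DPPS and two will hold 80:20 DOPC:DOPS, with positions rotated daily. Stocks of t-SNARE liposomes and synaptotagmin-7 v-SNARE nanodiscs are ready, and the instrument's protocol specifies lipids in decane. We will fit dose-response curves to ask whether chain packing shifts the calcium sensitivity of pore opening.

Matching curves could simply mean that DPPS never dissolved in the decane, while using DOPS throughout would abolish the packing contrast. Every cup will therefore receive lipids suspended in water (30 mM), mixed 5:1 by volume with t-SNARE liposomes. After drying 6 µL over each aperture for an hour under vacuum, operators will rehydrate, push buffer through the blockage, and brush on lipid-free decane to reseal. Because validation is limited, fitting will await a separate check that calcium prolongs synaptotagmin-1 openings in DOPS but not DPPS.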